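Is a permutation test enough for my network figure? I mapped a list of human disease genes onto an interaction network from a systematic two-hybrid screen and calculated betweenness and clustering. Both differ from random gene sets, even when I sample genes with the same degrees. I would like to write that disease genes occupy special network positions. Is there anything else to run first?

Yes, compare them with non-disease genes that do the same jobs. Disease genes concentrate in certain functions, and functions have their own wiring: complexes are dense, while metabolism is sparse. Neither systematic screening nor degree matching removes that difference.

Take Gene Ontology process annotations with their ancestors, dropping electronic and interaction-derived evidence. Choose several dozen broad terms and keep only annotated network genes. Remove your disease genes, and those of related diseases, from the control pool.

Draw a set as large as your list. For each term, square the difference between disease and control gene counts, then add the squares. Propose replacing a random member with an unused pool gene, accepting only if the total falls. Stop at zero or after 100,000 proposals, checking for a plateau. Sampling term by term fails because each gene brings other annotations along.

Generate 1,000 sets independently and report them beside unmatched controls. A gap that vanishes is consistent with functional composition. One that survives goes beyond the annotated functions, although it does not prove causation.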